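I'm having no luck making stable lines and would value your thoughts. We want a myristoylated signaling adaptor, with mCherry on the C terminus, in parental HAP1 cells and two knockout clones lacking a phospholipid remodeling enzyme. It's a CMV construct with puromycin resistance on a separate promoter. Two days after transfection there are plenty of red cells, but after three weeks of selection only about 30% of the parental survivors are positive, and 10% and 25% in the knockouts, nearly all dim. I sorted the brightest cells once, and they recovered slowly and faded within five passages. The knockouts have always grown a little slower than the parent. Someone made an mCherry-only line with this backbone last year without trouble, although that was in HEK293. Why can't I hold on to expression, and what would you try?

My best bet is that the overexpressed adaptor slows growth, so cells that silence or lose it take over. Your separate puromycin promoter lets them do that while staying resistant, and the slow recovery of your brightest cells fits. CMV silencing in HAP1 is the other likely contributor, which the HEK293 line doesn't exclude.

I'd switch to a doxycycline-inducible construct, delivered by piggyBac or lentivirus. Select and expand without doxycycline in tetracycline-free serum, freeze early, then titrate about 10 to 1,000 ng/mL for 24 to 48 hours to match expression across lines. If you need constitutive expression, use PGK or EF1 alpha with IRES-linked puromycin resistance downstream, and maintain selection. Keep the adaptor first, since myristoylation needs its native N terminus.

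To separate the causes, put mCherry alone, the adaptor and its nonmyristoylated G2A mutant into HAP1 in your current backbone, and follow them weekly by flow. If everything fades, blame the vector. If only the wild-type adaptor fades, its activity at membranes is the likely burden. Should even low expression fail, tag the endogenous gene.

I wouldn't interpret the knockout difference yet, since the clones differ more from each other than one does from the parent. Check ploidy too, because HAP1 cells readily become diploid, and sorting for brightness can enrich the larger diploids.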